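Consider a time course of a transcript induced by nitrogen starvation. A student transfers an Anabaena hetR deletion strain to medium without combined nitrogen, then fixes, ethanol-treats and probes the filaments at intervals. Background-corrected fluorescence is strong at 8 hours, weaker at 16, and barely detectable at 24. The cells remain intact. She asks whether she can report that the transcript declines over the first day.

A blank near 24 hours needs caution when the cells are heterocysts. Their newly completed envelope probably excludes probes for a while, and labeling can return by about 48 hours. This strain, however, lacks hetR and forms no heterocysts, so that envelope never develops. The ordinary reading applies. The student should average corrected intensity per cell within each replicate culture, plot it against time, and report a decline in transcript abundance, supported by her routine hybridization controls. She has no need to extend the experiment to wait for probe access to recover.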